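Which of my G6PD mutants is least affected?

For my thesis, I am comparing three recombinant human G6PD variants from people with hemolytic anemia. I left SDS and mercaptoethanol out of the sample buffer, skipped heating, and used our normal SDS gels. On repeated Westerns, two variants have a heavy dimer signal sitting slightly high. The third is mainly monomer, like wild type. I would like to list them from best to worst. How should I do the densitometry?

Most people would total the dimer and call the highest value best, but that could reverse your list. Your wild type shows why: active G6PD ends up around 70% monomer under these conditions. When structural NADP+ binding fails, the enzyme can form a distorted dimer with an obstructed substrate pocket. This form resists dissociation and is thought to explain the slower band. Your two dimer-heavy variants are therefore the main suspects.

Resolve the 116 kDa region well enough to quantify its top, middle and bottom bands individually. Correct these and the monomer for background, add all four, and report each as a share of that sum. With at least three independent runs, compare shares against wild type by one-way ANOVA and Dunnett's test.

Put variants that gain top band and lose monomer last. Their relative order is tentative, as there is little evidence for fine grading. Your third variant could still have poor activity or thermostability, so measure both.

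Not every lab gets this pattern. Confirm your suspects with enzyme assays and size-exclusion chromatography, and see whether the shift disappears after complete denaturation.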